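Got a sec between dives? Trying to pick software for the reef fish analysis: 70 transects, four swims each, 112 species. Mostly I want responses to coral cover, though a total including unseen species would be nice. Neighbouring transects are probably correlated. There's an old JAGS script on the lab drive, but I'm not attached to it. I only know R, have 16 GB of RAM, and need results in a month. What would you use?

I'd use spOccupancy. It runs entirely from R, fits multispecies occupancy models with spatial correlation, and should handle your data comfortably in 16 GB.

Arrange detections as a species by transect by swim array. Start with msPGOcc, putting standardised coral cover on occupancy, and on detection too, since coral can hide fish. Then fit the spatial version, sfMsPGOcc, with projected coordinates, about three latent factors, exponential covariance and 15 neighbours. Time a short run, then try three chains of 50,000 iterations, discarding half and thinning by 25. Aim for R-hat below 1.05 and effective sample sizes above 400 on the coral slopes, and compare the models with waicOcc.

It won't estimate unseen species, so get Chao2 from iNEXT, pooling swims within transects, and report that as a lower bound. I'd only revive the JAGS script, or move it to NIMBLE, if a modelled total becomes essential. If you have counts and care more about abundance, look at spAbundance.

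Get the nonspatial model running this week. If the spatial one won't converge, that model with a random effect for reef or transect cluster is a defensible fallback.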